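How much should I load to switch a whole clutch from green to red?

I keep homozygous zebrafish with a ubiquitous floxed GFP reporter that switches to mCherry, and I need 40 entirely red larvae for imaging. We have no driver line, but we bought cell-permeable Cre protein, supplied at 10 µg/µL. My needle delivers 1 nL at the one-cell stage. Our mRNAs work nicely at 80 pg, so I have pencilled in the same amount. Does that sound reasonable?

Best answer: Inject about 1 ng of TAT-Cre per embryo. At 80 pg you should expect no visible switching, probably because an mRNA is translated many times while injected protein is never replenished.

Concentration in µg/µL equals dose in ng divided by volume in nL, so you need 1 µg/µL. That morning, mix 1 µL of stock with 9 µL of ultrapure water on ice. Inject into the cell, since filling the chorion does not work despite the tag.

If unsure of your drop size, lean towards 2 ng. Half a nanogram gives mostly mosaics, whereas heavy losses are expected at around 10 ng. About two thirds of carriers should be both healthy and fully switched at 1 ng, so inject 80.

Score at four days beside uninjected and mock-injected siblings, requiring even red with no green. Double the dose if healthy mosaics predominate, and lower it if damage clearly exceeds that in controls. These amounts rest on one lot and one reporter, so compare 0.5, 1, 2 and 5 ng if you can.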